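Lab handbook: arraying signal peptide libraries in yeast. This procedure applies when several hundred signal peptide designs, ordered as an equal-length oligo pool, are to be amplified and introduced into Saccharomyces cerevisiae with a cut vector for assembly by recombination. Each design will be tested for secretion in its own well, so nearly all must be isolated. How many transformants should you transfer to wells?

Restriction cloning of roughly 300-base pools into heat-shocked E. coli distorts design frequencies, costing from around ten points of predicted coverage to almost half the designs. Yeast recombination lies outside that evidence, but do not assume it is safe.

1. Wash far more colonies off some plates than you will pick, and keep the other plates. The wash samples the population you will pick from.
2. Sequence the recovered plasmids and the amplicon with minimal PCR, to limit added bias.
3. Simulate picking from each at matched depth, treating undetected designs as absent and allowing for mutated or mixed clones. The amplicon gives only a best case. The colony estimate is approximate, since colony size and plasmid yield affect reads.
4. If only the amplicon reaches your target, reclone and recheck, because extra picks seldom find badly depleted designs. Combining several fresh transformations, with independent transformants far exceeding picks, is a sensible but unproven first attempt.
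5. Once the colony forecast reaches your target, pick that number from the saved plates.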